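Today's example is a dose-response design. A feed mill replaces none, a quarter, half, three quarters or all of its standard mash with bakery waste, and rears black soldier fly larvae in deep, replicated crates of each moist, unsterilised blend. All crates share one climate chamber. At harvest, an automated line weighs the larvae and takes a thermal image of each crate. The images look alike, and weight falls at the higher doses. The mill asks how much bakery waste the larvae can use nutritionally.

You will want to fit weight against dose. But changing the blend also changes how the crate heats itself. Some feeds warm early, probably through microbes, and others late, as the larvae grow. Crates in one chamber can be more than 20 °C apart midway and agree at harvest. Our camera saw only the surface on the last day, so we must tell the mill that earlier temperatures are unknown, and that either heat or nutrition could explain the decline.

Here is how we repeat the run. First, and above all, measure every crate's core temperature at least daily from setup. Take pH too, check the edges, and note where larvae gather, because they may avoid the centre.

Second, weigh a sample daily. Growth in percent per day is 100 × ln(later weight / earlier weight) / days elapsed.

Third, plot temperature, pH and growth together. Compare the height, timing and duration of the temperature peaks, and test the diet-by-time interaction with crates as the repeatedly measured units.

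Fourth, count survivors and ask whether growth slowed during or after heating. Total the time above several thresholds, since published lethal air temperatures are not limits for the core.

Fifth, decide what you can claim. If the curves stay together, the concern recedes. If they separate, your dose response describes each blend plus the conditions it created. Severe heat can penalise a blend, and mild warmth can flatter it. If just one blend runs hot, a temperature covariate cannot reliably untangle the two.

Sixth, rear each blend with and without cooling, at equal ration, moisture and density, and verify that the cooled curves coincide. A narrower weight gap points to heat. How much weight heat actually costs is not established, so you need this test.

Of course, if the mill only wanted yield in these very crates, the heating would simply belong in the answer.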